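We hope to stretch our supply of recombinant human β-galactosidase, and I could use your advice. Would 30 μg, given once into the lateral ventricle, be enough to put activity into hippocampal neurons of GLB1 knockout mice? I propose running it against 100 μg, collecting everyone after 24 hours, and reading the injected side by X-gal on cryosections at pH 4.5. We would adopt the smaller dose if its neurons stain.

Change the harvest before you judge the dose. Even 100 μg gives no hippocampal neuronal staining at 24 hours, just activity around vessel-like structures. Its neuronal staining is seen at 48 hours, so your design could leave both groups looking negative.

Pilot each dose in two or three mice per time, at 24 and 48 hours. Use one staining batch, a neuronal marker, and control sections from wild-type and untreated knockout animals. If the wild-type control works but treated brains lack any stain, troubleshoot the cannula and enzyme. If color stays confined to vessels, explore 72 to 96 hours, which may or may not reveal neurons.

Can you count on the second day to settle it? You cannot. The 48-hour figure reflects how sections look rather than any quantification, and it has not been established for 30 μg. A negative at that time would not prove that no enzyme arrived.

Plan on 48 hours, and commit a full cohort to 30 μg only once the pilot shows stained neurons at that dose.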